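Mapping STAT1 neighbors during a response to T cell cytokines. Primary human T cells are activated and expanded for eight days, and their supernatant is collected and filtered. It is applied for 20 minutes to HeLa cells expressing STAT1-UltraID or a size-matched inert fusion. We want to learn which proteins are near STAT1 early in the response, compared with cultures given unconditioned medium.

Use the ordinary short pulse here. Raising biotin to 500 µM and labeling for hours is appropriate when expanded primary T cells themselves carry UltraID, because brief labeling can fail in them. In this assay they contribute only supernatant, and the enzyme is in a cell line.

1. Prepare bait, inert-fusion and untransduced HeLa dishes for both media. Use the same base medium throughout so that its ingredients do not confound the comparison.
2. After stimulation, add 50 µM biotin for 10 minutes at 37°C. This captures the early response, whereas hours of labeling would blend it with later events.
3. Leave a matching set without added biotin to reveal background.
4. Chill the dishes and wash them several times before lysis. This slows labeling and removes biotin that would take up bead capacity.
5. Run the routine streptavidin blot to verify that the pulse increased signal, then proceed to capture and mass spectrometry.
6. Score enrichment against the inert fusion within each treatment across independent repeats, since stimulation can shift background too.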